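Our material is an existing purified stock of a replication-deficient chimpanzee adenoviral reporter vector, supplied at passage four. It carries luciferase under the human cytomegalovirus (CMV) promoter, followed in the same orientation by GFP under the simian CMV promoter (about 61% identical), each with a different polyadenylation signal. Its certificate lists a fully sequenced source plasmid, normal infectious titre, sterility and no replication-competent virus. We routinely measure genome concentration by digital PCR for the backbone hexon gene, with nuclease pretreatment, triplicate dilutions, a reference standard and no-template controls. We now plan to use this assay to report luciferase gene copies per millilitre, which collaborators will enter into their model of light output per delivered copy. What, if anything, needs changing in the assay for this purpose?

The required quantity is the concentration of packaged luciferase genes, whereas the assay measures packaged hexon genes. Nuclease pretreatment removes free DNA, and the dilutions, standard and blanks address precision, calibration and contamination. The conversion therefore rests on whether each hexon-bearing genome also carries one luciferase gene.

Empty capsids contain neither target and do not affect the ratio. Replication-competent virus could contribute hexon without luciferase, but the certificate excludes it at any relevant level. Plasmid sequencing establishes a one-to-one ratio in the starting construct, leaving open what happened during rescue and four passages.

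The two promoters lie in the same orientation on either side of luciferase. Recombination between them would delete luciferase and its polyadenylation signal, leaving GFP under a hybrid promoter. An overall identity of 61% makes this much less likely than with identical promoters. However, recombination depends on local stretches of matching sequence, and CMV enhancers share short, repeated motifs that an average identity conceals. Using different polyadenylation signals removes another possible repeat without affecting this one. A rare deletion could also become enriched over successive passages if losing a strongly expressed gene helped the virus grow.

Such a genome would be expected to package, resist nuclease, infect cells and express GFP. It would remain replication-deficient and count normally in the hexon assay, so none of the listed checks would expose it. Bright luminescence would not exclude it either, because the remaining intact genomes would supply light.

The deleted fraction is unknown and may be negligible, but any loss passes directly into the model. If, for illustration, 30% of genomes lacked luciferase, hexon would overstate luciferase copies by a factor of 1/0.7, or about 1.4, and light output per copy would be underestimated by 30%. Replicate dilutions would all agree on the same wrong value.

The assay therefore needs one change, which is to add a target within the luciferase coding sequence and duplex it with hexon on the nuclease-treated stock. The two targets should first be shown to count equally on linearized source plasmid or another known one-to-one template. The value to report is the directly measured luciferase concentration in copies per millilitre.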